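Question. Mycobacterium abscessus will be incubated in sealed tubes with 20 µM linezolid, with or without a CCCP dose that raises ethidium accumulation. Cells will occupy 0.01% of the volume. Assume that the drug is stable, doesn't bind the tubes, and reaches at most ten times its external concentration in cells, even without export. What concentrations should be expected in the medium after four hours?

Model answer. An inhibitor checked with one substance is being applied to another, so its effect cannot be taken for granted. Indeed, CCCP can inexplicably leave cellular linezolid unchanged while raising ethidium, even with genetic evidence for a pump from a proton-driven family. That would matter if pellet measurements were being used to classify the exporter.

This question concerns the medium, however. Cells occupying 0.01% of the volume, at no more than tenfold concentration, hold at most about 0.1% of the drug. Whether CCCP blocks linezolid export completely or not at all, the external concentration can fall by only about 0.02 µM.

CCCP may well have no effect on the pellets, but the prediction is the same either way. Expect essentially 20 µM in both sets of tubes.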